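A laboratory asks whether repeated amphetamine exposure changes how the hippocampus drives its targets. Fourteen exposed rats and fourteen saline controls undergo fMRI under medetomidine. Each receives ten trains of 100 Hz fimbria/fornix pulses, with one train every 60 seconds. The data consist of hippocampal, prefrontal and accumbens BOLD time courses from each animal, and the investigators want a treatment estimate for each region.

**1. Why might the two group averages mislead?**

Each can contain two response states. In roughly half of sessions, the first hippocampal response stays elevated, probably reflecting afterdischarges. Responses two and three then look reduced, late hippocampal responses are larger, and prefrontal activation can be weaker. Neither omitting train one nor correcting baselines removes this difference.

With prolonged fractions p1 and p2 and an amplitude gap D between states, pooling shifts the treatment estimate by (p1 − p2) × D and inflates variance. The saline rats provide an estimate of D.

**2. How should the data be analysed?**

First, normalize each hippocampal trace to its initial baseline, avoiding filters that erase sustained elevations. Next comes the decisive step. With treatment concealed, measure how long the first response takes to recover, put a cutoff between the two clusters, and label each session brief or prolonged. Use that label for all three regions, since the accumbens may show no prolongation. Label any repeat scan afresh, because rats can switch. Do not split if all sessions look alike.

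Convert responses to 100 × (signal / baseline − 1), using the 12 seconds preceding each train. Average trains five to ten into one value per rat and region, and inspect train one separately. Fit amplitude ~ treatment × state, expecting about seven rats per class in each group. If only the prolonged class is large enough, analyse it alone and restrict the conclusion to it. Compare time to peak as well, since it can shift without an amplitude change.

**3. What should accompany the result?**

Give state counts per group and the comparison using all rats. Amphetamine might change afterdischarge probability, which would be a finding and could bias within-state comparisons. Groups this small cannot exclude that.

Verify that splitting reduces the spread after train one and that ambiguous sessions do not determine the answer. The marker is indirect and rests on small groups under medetomidine, so seek electrophysiological confirmation.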